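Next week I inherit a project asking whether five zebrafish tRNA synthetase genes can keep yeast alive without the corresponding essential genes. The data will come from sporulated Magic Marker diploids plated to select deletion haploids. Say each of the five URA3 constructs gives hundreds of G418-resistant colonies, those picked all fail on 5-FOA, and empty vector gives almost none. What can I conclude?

I can take these plates at face value. The concern with Magic Marker plating is that, depending on the lab, real rescues can go undetected, which is why negatives get checked against tetrads. But I have no negatives. Every construct gives far more colonies than empty vector, and those colonies carry the deletion and need their plasmid. There is no missed rescue for dissection to recover. I'll report that all five zebrafish genes complement their yeast deletions.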